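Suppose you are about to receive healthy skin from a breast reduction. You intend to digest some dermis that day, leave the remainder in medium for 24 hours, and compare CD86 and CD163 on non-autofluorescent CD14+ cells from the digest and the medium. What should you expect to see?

1. Add CD1c to the panel. Emigrants can be almost entirely CD1c+ while CD1c− macrophage-like cells stay behind, so pooled readings can suggest maturation without any cell changing.
2. Keep the CD1c− fraction, because you may need to analyse it.
3. Count both subsets in fresh dermis, emigrants (including adherent cells) and leftover dermis from two or three donors, because evidence for retention is thin and laboratories' results differ.
4. Compare like with like. If CD1c− cells stay, use CD14+CD1c+ cells from both preparations. If many emigrate, analyse each subset separately.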